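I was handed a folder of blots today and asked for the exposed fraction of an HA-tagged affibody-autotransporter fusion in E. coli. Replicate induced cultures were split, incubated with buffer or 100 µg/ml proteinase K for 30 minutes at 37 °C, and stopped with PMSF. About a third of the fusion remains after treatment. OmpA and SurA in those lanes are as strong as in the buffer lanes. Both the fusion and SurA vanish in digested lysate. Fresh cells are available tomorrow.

A band lost to protease shows that the enzyme reached the protein, which means surface exposure only if the enzyme stayed outside. That condition can fail when a difficult fusion destabilizes the envelope. Soluble periplasmic protein can then fall by around half while OmpA looks fine, and internal fusion gets counted as displayed.

So what matters most is SurA in the expressing cells. Here it is fully retained in the same lanes where the fusion drops. Its disappearance from the lysate tells me it would have been digested if reached. Leakage is not contributing appreciably, and I can read these blots in the ordinary way.

1. I will quantify the bands from unsaturated exposures and subtract the local background.
2. For each culture, I will divide the treated fusion signal by its buffer partner to get the fraction remaining, F.
3. I will take 1 − F as the exposed fraction. With about a third remaining, that is about two thirds. SurA retention is essentially one, so there is nothing to correct.
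4. I will report the mean and the spread between cultures, and show the OmpA and SurA bands beside the fusion. Densitometry is semi-quantitative, so round numbers will do.
5. Tomorrow I will do the routine confirmation by staining unpermeabilized cells for HA, with a displayed control and a periplasmic control.
6. While at the microscope, I will check for elongation by phase contrast.

The fusion also vanishes in the lysate, so I have no reason to suspect that resistant cargo is pulling the estimate down. Nor do I need to lower the induction or repeat the digest on ice. My reply today will say that roughly two thirds of the cell-associated fusion is exposed, with staining to follow.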